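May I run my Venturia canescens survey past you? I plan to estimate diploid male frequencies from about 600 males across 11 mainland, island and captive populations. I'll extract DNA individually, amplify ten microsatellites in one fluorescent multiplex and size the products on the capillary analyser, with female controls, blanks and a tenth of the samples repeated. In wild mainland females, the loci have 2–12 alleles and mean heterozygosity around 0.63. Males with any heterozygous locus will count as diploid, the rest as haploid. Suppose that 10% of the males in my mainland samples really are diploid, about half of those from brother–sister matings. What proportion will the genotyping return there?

Let's start with how a diploid male could escape us: he would have to be homozygous at all ten loci. With heterozygosity of 0.63, an outbred male is homozygous at a typical locus with probability 0.37. If the loci are roughly independent, we raise that to the tenth power and get about 1 in 20,000.

Brother–sister mating gives an inbreeding coefficient of 0.25, so heterozygosity falls to about 0.47. Now we have 0.53 to the tenth power, or roughly 1 in 600. Averaging our two kinds of male, we miss about one diploid in a thousand. Having some weak, two-allele loci doesn't worsen this, since at a fixed mean the more variable loci more than compensate. Diploid males are homozygous at the sex locus, but even losing one marker entirely through linkage to it would typically only double the miss rate. To pull 10% down to 9%, we would need a rate about a hundred times our estimate. Island and captive populations could be much less variable and need their own calculation, but that doesn't affect the mainland.

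We should also look in the other direction, because one false second peak turns a haploid into a diploid. With nine haploids per diploid, miscalling 1% of haploids would add nearly a percentage point. However, stutter has a recognisable pattern, and the female controls, blanks and repeats help expose dye bleed-through and contamination. Our real diploids will typically be heterozygous at five or six loci, so a male with only one stands out for a second look.

We should therefore get about 10%, with undetected homozygotes lowering the expectation only to roughly 9.99%. Even if all 600 males came from the mainland, we would expect to miss about 0.05 of the 60 diploids. Your scoring rule is sound for those samples.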